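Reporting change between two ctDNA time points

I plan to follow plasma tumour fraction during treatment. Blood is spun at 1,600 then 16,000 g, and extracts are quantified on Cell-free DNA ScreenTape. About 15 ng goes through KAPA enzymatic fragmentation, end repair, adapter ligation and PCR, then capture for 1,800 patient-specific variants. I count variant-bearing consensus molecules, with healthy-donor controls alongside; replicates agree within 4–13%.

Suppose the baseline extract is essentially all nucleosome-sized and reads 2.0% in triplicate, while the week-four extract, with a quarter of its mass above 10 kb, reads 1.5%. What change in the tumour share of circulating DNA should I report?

The measured fraction depends on everything that reaches the denominator. Tumour DNA circulates mainly as nucleosome-sized fragments, whereas DNA above 10 kb usually comes from white cells that lyse during collection, storage or processing. The two spins remove cells and debris but leave DNA already released, which is then extracted and seen on the ScreenTape.

Could this long DNA dilute the result? In a library made without fragmentation, it would largely be left behind because it amplifies and sequences poorly. Here, enzymatic fragmentation cuts it into pieces that are ligated, amplified, captured and counted as wild-type consensus molecules. Setting the input from the short-fragment peak would not prevent this, since the long DNA remains in the tube. Replicates would share the dilution, and healthy controls would not reveal it.

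The effect is large enough to explain the whole fall. With similar conversion of both populations, an unchanged 2.0% in three quarters of the mass reads 2.0% × 0.75 = 1.5%. The correction is approximate because fragmentation can shorten some cell-free DNA below recoverable size, increasing the dilution. Long DNA from necrotic tumour would weaken the correction, but white cells are the likelier source.

Report no demonstrable change: about 2.0% at baseline and roughly 2.0% at week four after adjustment (1.5% ÷ 0.75), with the raw 1.5% flagged for probable genomic DNA contamination. Do not report a 25% decline. To confirm, rerun both extracts after removing long DNA or without fragmentation, or obtain a promptly processed redraw.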